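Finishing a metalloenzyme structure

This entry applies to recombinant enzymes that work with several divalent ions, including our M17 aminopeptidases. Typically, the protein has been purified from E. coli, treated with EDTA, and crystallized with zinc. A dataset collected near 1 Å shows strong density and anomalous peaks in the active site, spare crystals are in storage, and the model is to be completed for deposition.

A model finished now could show zinc where the crystal holds host manganese. That metal can survive EDTA, although how often is unknown. It also gives anomalous peaks and mimics zinc at about 0.8 occupancy.

1. Back-soak a crystal and record its X-ray fluorescence, since unwashed mother liquor contributes signal. Manganese emits at 5.90 keV and zinc at 8.64 keV.
2. Collect at 0.98 and 1.305 Å from that crystal, keeping Friedel mates separate. This step matters most, because crossing the zinc edge tests each site individually.
3. Calculate both anomalous maps with refined phases and one resolution cutoff. Calibrate against visible sulfur peaks, because noise differs.
4. Divide each long-wavelength peak by its short-wavelength counterpart. Expect about 0.2 for zinc and 1.6 for manganese, with mixtures between.
5. Name the element from fluorescence, because iron, cobalt, nickel and copper peaks also rise. Bracket further edges if several candidates remain.
6. Refine that element with its own scattering factors and distances (Mn–O 2.15–2.2 Å, Zn–O 2.0–2.1 Å). Check B-factors, residual density and individual occupancies, since chelators can deplete sites.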